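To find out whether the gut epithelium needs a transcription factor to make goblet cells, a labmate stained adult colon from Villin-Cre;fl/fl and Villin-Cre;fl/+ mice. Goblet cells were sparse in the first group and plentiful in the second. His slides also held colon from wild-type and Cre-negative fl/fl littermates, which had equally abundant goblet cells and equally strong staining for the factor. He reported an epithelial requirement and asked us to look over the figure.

His reading is sound. A figure like this becomes doubtful when the engineered allele might fail before any recombination, leaving homozygotes short of protein throughout the body. Tidy construct design and unchanged qPCR cannot dismiss that possibility, but his slides do. The fl/fl littermates that never inherited Cre make both the factor and goblet cells normally, in the very tissue he scored. The loss therefore depends on recombination, and the heterozygous group accounts for the driver itself. He can submit the figure as evidence of a requirement in the Villin-Cre lineage.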